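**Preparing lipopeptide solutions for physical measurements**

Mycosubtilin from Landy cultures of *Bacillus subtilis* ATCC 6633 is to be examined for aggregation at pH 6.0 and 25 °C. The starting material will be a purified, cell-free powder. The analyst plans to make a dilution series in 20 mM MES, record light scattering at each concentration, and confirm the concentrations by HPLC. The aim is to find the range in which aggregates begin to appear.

MES is a concern when this organism is still making mycosubtilin. In Landy shake flasks begun at pH 6.5, 100 mM MES lowers the titer to about a sixth of that reached in 100 mM MOPS, and the reagent curbs production even where pH is controlled. MOPS is therefore the default for growing such cultures.

A purified powder contains no producing cells, which leaves no biosynthesis to inhibit. The buffer can be selected by pKa in the ordinary way. MES, with a pKa near 6.1, is well placed for pH 6.0, whereas MOPS, at about 7.2, would buffer weakly there.

1. Dissolve 3.90 g of anhydrous MES free acid in about 900 mL of purified water.
2. Bring the solution to 25 °C, adjust it to pH 6.0 with sodium hydroxide, and make it up to one liter. This gives a 20 mM buffer.
3. Pass the buffer through a 0.2 µm filter to remove dust. Do this before adding the lipopeptide, since filtering afterward could remove the aggregates of interest.
4. Prepare a concentrated mycosubtilin stock in a suitable solvent, such as dimethyl sulfoxide. Dilute it into the buffer, keeping the final solvent content low and identical throughout the series.
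5. Make a blank with the same buffer and solvent content, and prepare each concentration in replicate.
6. Equilibrate all solutions for the same time at 25 °C, and check their pH.
7. Record the scattering, subtract the blank, and confirm the mycosubtilin concentrations by HPLC.
8. Plot scattering against concentration and identify where it begins to rise clearly above the low-concentration baseline. Report that range together with the buffer, solvent content and temperature.

The effect of MES on growing cultures gives no reason to change this procedure or to add a buffer comparison. Prepare the series in MES as planned.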